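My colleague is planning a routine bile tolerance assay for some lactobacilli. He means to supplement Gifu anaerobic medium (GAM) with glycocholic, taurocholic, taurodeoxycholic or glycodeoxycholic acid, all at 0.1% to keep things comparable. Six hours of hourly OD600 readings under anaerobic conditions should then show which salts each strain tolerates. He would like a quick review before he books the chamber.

The plan needs one change, in the glycodeoxycholic acid (GDCA) cultures. At 0.1%, this salt may gradually turn GAM solid, leaving him with readings he cannot treat as ordinary growth data. That has not been rigorously confirmed, but a few tubes will show whether it affects him.

He should set up GAM with 0, 0.05% and 0.1% GDCA, and with each other salt at 0.1%, both uninoculated and at his assay cell density. He should then tilt them hourly through six hours of assay conditions. If only inoculated tubes thicken, every strain needs checking.

His default should be 0.05% GDCA with the others at 0.1%, a combination that works for Lactobacillus paragasseri JCM 5343. His figures must state those doses, since better growth in half as much GDCA would not show that it is the gentler salt.

I would approve the run once the pilot is done. He can restore 0.1% GDCA if it flows throughout. If even 0.05% thickens, or he needs a dose that sets, he should score growth on MRS agar instead.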